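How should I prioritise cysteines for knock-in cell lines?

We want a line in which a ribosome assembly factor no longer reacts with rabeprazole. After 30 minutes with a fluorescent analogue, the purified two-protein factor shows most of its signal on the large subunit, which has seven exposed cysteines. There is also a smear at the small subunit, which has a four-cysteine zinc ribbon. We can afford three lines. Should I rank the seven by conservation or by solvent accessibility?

Confirm the subunit before ranking anything. A probe captured at the zinc ribbon forms a disulfide that can migrate to exposed cysteines nearby. You could spend all three lines on residues that only receive the label second-hand.

To find where it lands first, keep N-ethylmaleimide (NEM) present during a brief reaction. Treat the factor at 0.1 mg/mL with fresh 20 mM NEM for 10 minutes at room temperature and pH 7.5, omitting reducing and chelating agents. Without a wash, label with 1 µM fluorescent probe for 2.5 minutes, then immediately prepare a non-reducing gel sample. Exposed thiols are capped before they can steal anything, while the ribbon's ligands remain mostly intact and able to capture probe.

Support for this approach is narrow and qualitative, so compare 0, 1, 10 and 50 mM NEM and use the least that works.

If fluorescence now concentrates on the small subunit, mutate its zinc ligands individually in recombinant protein, because one may be dispensable. Choose your knock-ins from mutants that lose labelling yet still assemble.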